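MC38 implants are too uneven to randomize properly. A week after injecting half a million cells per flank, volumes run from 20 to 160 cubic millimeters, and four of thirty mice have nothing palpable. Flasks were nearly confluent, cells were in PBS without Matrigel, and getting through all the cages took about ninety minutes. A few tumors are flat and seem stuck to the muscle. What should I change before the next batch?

The likeliest culprits are cells settling and dying over those ninety minutes, plus inconsistent depth. The flat, fixed tumors probably went in too deep.

1. Keep cells on ice, mix before loading each syringe, and stagger harvests so each is injected within 30 minutes.
2. Inject 100 microliters under shaved, tented skin with a 27 gauge needle, ideally under isoflurane. Look for a mobile bleb and pause before withdrawing.
3. Harvest at 60 to 80 percent confluence, with viability above 90 percent.
4. Implant 25 percent extra mice and randomize by volume at 50 to 100 cubic millimeters.

Plot this batch's volumes against injection order, since smaller tumors in later cages would implicate holding time. Half a million cells is enough, but try 1:1 Matrigel if takes stay patchy.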